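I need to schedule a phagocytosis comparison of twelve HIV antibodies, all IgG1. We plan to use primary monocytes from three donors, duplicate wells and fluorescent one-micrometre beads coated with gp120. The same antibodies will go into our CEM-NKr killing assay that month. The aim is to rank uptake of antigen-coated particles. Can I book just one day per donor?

Some would ask about CD89 expression, but that receptor is for IgA and these are all IgG.

A tight schedule does assume that the effector can physically take in what we offer. When a target is too big to surround, every replicate may return background however good the antibody is. Infected CEM-NKr cells can fail this way with monocytes, probably through size, while smaller primary CD4+ T cells are taken up. Labs disagree on this, so a whole-cell assay calls for primary targets and a direct check of the line.

That obstacle requires a large target. My beads are roughly a tenth of a monocyte's diameter, and the CEM-NKr cells only have to be killed. I will book the three days, with no added target comparison, run all twelve antibodies and the usual controls each day, and report the ranking as bead phagocytosis.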